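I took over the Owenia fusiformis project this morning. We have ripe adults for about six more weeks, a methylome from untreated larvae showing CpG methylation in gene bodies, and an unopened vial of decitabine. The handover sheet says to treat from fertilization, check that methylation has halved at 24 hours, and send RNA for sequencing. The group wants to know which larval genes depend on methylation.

That sheet assumes these embryos respond like mammalian cells, but cytidine analogs are unpredictable even between annelids. In Owenia, decitabine prevents the first division, so I would have no larvae. Swapping in 5-azacytidine would wreck development without measurable demethylation. Zebularine at 50 µM is workable, though I should expect only a few percent loss. The halving rule has to go.

My first job is therefore a side-by-side pilot with matched solvent dishes: zebularine at 10, 25, 50 and 100 µM, plus GSK-3484862 around 5 µM. The latter strips most methylation from Nematostella embryos without visible harm, whereas all three analogs are toxic there. It still needs testing in annelids.

I'll score development and run shallow enzymatic methyl sequencing, with conversion controls, on at least three crosses. I want the lowest dose giving a repeatable drop while sparing gastrulation and the body plan. Small larvae are acceptable.

The mean paired drop, d, and the standard deviation of those drops, s, then set my RNA experiment at roughly 8(s/d)² + 2 crosses for 80% power. Calling any gene methylation-dependent will take independent evidence.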